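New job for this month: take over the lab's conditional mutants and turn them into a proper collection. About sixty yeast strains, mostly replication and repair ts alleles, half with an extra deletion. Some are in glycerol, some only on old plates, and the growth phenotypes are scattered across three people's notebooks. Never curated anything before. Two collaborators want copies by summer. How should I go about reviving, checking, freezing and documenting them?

Rescue the plate-only strains first. Streak everything on YPD at 23 to 25°C, trying liquid YPD for dried-out plates, and freeze whatever grows straight away. Keep the originals.

Then check three colonies per strain for markers, mating type and growth at 25, 30 and 37°C beside wild type. Confirm deletions by PCR and sequence the ts alleles. These mutants pick up suppressors, so avoid unusually large colonies and minimise passaging. If a double outgrows its ts parent, flag it as possibly suppressed, even when isolates agree, pending a backcross and a blot at restrictive temperature, since it may simply have regained the protein.

Freeze verified isolates in 15% glycerol at −80°C, with master and working vials in separate freezers. Give each a permanent number and a spreadsheet row covering genotype, background, source, location and plate photos, keeping notebook claims separate from your own results.

Do the collaborators' strains first, test that they revive, and check now whether transfer agreements are needed.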